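Dear colleague,

Block the N-type calcium channels in certain mouse dendrites, and more calcium comes in. Those channels normally activate potassium channels that cut each voltage spike short. Without them the spike widens, and calcium enters by other routes. Subtraction gives a misleading answer, which is why careful workers also record the local voltage.

Even a well-aimed drug, then, can move whatever depends on its target. Keep that in mind as we turn to your plan.

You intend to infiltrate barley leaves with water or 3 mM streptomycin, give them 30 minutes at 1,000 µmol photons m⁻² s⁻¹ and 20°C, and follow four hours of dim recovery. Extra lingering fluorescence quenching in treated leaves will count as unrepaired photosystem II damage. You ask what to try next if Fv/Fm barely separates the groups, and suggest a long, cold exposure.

Repair is your N-type channel, and zeaxanthin removal may be your potassium channel. Retained zeaxanthin can sustain quenching, so here the likely error is an overestimate of damage. Harsher treatment could worsen it, since streptomycin can halt epoxidation altogether after severe, cold stress.

In Arabidopsis, pea and tobacco, streptomycin slows zeaxanthin epoxidation even after mild stress that leaves Fv/Fm like that of controls. The epoxidase's nuclear encoding doesn't exempt it. The effect appears indirect, perhaps a response to stalled repair. For barley this is only a suspicion, so test it before changing the stress.

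Sample both groups before exposure, at its end and through recovery at 10–20 µmol photons m⁻² s⁻¹. Read Fv/Fm after five dark minutes, then freeze that tissue for HPLC. Look for similar de-epoxidation peaks followed by a slower decline with the drug.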